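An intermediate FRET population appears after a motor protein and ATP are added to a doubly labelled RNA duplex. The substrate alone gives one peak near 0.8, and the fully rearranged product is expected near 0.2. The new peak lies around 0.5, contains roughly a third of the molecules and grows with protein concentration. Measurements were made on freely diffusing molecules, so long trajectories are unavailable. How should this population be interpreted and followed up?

Treat it as a protein-dependent state, most likely a bound duplex that is distorted or partly opened, but don't call it an on-pathway intermediate yet. Dye perturbation and averaging between the end states can both give 0.5. I would check in this order:

1. Compare protein without nucleotide, with ADP and with AMP-PNP or ADP-beryllium fluoride, and try an ATPase-dead mutant. A peak that forms without hydrolysis points to binding, although DEAD-box proteins can open duplexes this way.
2. Check the dyes. Use alternating excitation to exclude bleaching and blinking, and dilute the RNA to exclude coincident molecules. Changed lifetime or anisotropy on singly labelled RNA suggests protein contact, especially with Cy3, so move that label.
3. Run burst variance analysis on your existing data. Variance above shot noise suggests millisecond exchange, while a plot of donor lifetime against FRET can expose faster averaging.
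4. Run a single-turnover time course, adding ATP with excess unlabelled RNA to trap free protein. An intermediate should rise and fall as product accumulates. If the reaction is too fast, lower the ATP or use stopped flow.

Also remove the protein with SDS and proteinase K, since a surviving peak indicates an alternative RNA structure. If the order of states remains unclear, immobilise the RNA for TIRF and look for passage through 0.5 on the way to 0.2.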